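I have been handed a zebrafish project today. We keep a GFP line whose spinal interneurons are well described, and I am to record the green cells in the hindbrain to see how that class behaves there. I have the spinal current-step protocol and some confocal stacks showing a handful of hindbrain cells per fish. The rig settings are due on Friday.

My first thought was to stretch the spinal ranges, but why are there so few cells? The transgene might pick out another type here. Mouse G42 does that: it labels fast-spiking cells in neocortex, yet its scarce piriform cells are adapting, at around 450 MΩ, with 1 ms spikes and a 70 Hz ceiling. Borrowing would miss their resistance about sevenfold. That example rests on limited juvenile data and predicts no fish values, so I need my own checks.

I will first compare GFP density and position with staining for the expected class marker. At the rig, I will measure resistance with a tiny pulse, then divide my desired voltage change by it to set the increment. Green spinal cells in the same preparation will test my technique, while hindbrain cells from a broader driver will provide the local benchmark.

Then I will z-score passive, spike and firing-pattern measurements and run Ward's clustering. If my cells separate from that benchmark, I cannot present them as representatives of the class.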